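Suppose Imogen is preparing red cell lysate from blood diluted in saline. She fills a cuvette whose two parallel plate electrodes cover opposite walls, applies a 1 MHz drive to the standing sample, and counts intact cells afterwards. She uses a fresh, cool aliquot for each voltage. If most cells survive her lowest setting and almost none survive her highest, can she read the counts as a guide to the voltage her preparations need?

Yes, she can. Still samples can mislead on planar-electrode chips meant to run under flow, where limited evidence suggests that red cells can rest on electrode centres and survive a voltage that lyses moving cells.

Imogen's facing plates produce an essentially uniform field, so a cell's position makes little difference to its exposure. Her test also matches how she will make the lysate. Survival at the low setting therefore means that the treatment was insufficient. She should use the lowest voltage that gives the lysis she needs, with the usual check on temperature.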